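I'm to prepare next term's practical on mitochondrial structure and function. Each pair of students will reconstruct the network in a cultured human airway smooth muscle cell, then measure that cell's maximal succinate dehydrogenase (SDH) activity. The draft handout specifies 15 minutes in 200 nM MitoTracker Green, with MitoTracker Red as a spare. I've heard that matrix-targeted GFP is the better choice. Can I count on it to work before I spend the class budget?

Yes. In these cells it allows volume measurement without detectably altering SDH activity. The Green loading in the handout lowers that activity, and neither extensive rinsing nor the artificial electron carrier prevents the loss. My students would be calling a depressed rate the maximum.

The main cost is that I must start three days early.

1. I'll add CellLight Mitochondria-GFP to growth medium at the manufacturer's dose and incubate for 24 hours at 37 °C. A PBS wash and 48 hours without serum follow.
2. Only about six cells in ten will be labelled, so I'll allow time for finding evenly fluorescent ones. I won't offer Red as a spare. Its volume densities track those from GFP closely but are lower, which would spoil the pooled class results.
3. Students will take 0.5 µm confocal slices, deconvolve and threshold them. Mitochondrial volume over cell volume gives their volume density.
4. I'll supply 0.1 M phosphate buffer, pH 7.4, at 22 °C, containing 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA. If we permeabilise with saponin (25 µg/mL, about a minute), I'll cut succinate to 10 mM. Each bench also gets a control without succinate.
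5. After adding the mixture, they'll read calibrated optical density (OD) in transmitted light at 570 nm every 15 seconds, avoiding the nucleus, and fit the straight stretch, roughly the first eight minutes.
6. Their worksheet will give rate in M/min = (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length). Everyone will use the same optical slice thickness, in centimetres, as the nominal path. Dividing by volume density then gives activity per mitochondrial volume.

I'll order enough GFP reagent for every dish and take both dyes out of the handout.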